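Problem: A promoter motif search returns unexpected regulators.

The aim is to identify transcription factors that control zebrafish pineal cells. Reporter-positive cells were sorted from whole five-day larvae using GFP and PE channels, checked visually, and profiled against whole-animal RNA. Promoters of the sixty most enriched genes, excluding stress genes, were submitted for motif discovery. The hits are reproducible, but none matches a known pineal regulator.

Likely cause: The input may describe another organ. Fluorescent digestive cells can survive gating and visual checks, and their plentiful, organ-exclusive transcripts can outscore pineal genes. The search then finds pancreatic control elements.

Remedy: Label the sixty genes by source tissue. If enzymes such as chymotrypsinogen cluster there, withhold them and genes correlated with them across samples. Locate known pineal markers, possibly far lower, and gather candidates down to that level. Verify their location in intact larvae by in situ hybridization, then repeat the search. If no foreign block appears, review the motif settings.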